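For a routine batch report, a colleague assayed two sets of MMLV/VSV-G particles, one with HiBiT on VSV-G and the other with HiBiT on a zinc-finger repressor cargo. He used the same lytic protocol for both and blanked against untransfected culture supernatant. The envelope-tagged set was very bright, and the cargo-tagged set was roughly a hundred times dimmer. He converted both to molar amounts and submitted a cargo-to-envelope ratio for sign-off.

A reading about a hundredth of the tagged envelope signal deserves attention, because particles carrying no tag at all can land in that range. His supernatant blank lacks those particles and would miss their contribution. The envelope estimate is probably off by only about a percent, whereas the repressor estimate could be wholly background.

That rough proportion is no correction factor, since it may differ between systems. He should produce three independent batches with neither protein tagged, matching the production and concentration of his samples. After measuring p30, he should read all batches together at full, one-tenth and one-hundredth strength.

From linear, buffer-corrected values, he can then obtain specific signal as the tagged reading minus the untagged reading multiplied by (tagged p30 input/untagged p30 input). A molar amount is justified only when this exceeds three standard deviations among untagged batches at the same input, and a marginal result needs an immunoblot.

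I would hold the ratio until then. If the repressor misses the threshold, the report should call it undetected above particle background and omit the ratio.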